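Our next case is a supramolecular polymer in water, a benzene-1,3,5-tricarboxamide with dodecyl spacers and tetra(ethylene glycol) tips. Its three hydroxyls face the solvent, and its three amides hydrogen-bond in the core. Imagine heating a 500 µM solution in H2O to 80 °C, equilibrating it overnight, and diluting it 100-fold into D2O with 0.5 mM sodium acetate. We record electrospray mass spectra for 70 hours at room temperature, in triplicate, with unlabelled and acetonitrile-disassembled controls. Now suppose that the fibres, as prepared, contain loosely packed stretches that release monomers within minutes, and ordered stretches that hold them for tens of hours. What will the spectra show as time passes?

We begin with which hydrogens the solvent can reach. The three hydroxyls exchange almost as soon as we dilute, adding three mass units to every molecule. The amides are shielded in the core, but once a monomer leaves, all three can exchange before it is buried again, taking it to six units above the unlabelled control.

We might wonder whether deuterium changes the hydrogen bonds enough to distort the kinetics. Replacing N–H with N–D alters their strength only slightly, and the stack is also held by hydrophobic packing of the dodecyl spacers. Moreover, a molecule waiting for its first release still carries N–H. Labelled neighbours and the heavy solvent may shift the rates modestly, but minutes and tens of hours differ by several hundredfold or more, so the two populations will remain distinct.

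The acetonitrile-disassembled control should go straight to +6, marking complete exchange. Natural carbon-13 broadens each pattern, and the 1% residual H2O leaves a small +5 peak even in fully exchanged material.

We therefore see two isotope envelopes, at +3 and +6, with little in between and essentially no unlabelled material. The +6 envelope grows quickly at the expense of +3 over the first minutes to an hour as the loose stretches exchange. It then creeps upward over tens of hours as the ordered stretches release their monomers, probably leaving some +3 still visible at 70 hours.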